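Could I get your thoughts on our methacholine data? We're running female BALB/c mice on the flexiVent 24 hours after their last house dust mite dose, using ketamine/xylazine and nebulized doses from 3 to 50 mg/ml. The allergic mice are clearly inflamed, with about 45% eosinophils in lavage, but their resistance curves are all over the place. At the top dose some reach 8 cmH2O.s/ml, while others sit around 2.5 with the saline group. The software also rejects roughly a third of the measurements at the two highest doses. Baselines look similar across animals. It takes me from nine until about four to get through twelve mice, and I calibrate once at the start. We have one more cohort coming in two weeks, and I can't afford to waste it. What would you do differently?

I'd suspect uneven aerosol delivery first, then anesthesia and breathing effort. Similar baselines and strong eosinophilia suggest the model is working, although eosinophils don't reliably predict hyperresponsiveness.

First, plot peak resistance against run order and open the rejected traces. Responses fading through the day suggest nebulizer fouling or drift. Irregular pressure dips indicate breathing effort, while smooth traces with poor fits suggest severe constriction. Those rejections can remove the true peak and make strong responders look flat, so check whether they cluster in your 2.5 mice.

For the next cohort, I'd make these changes:

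- Measure nebulizer output by weight at the start, middle and end of the day. Rinse it and dry the mount and tubing between mice. Keep delivery fixed, typically ten seconds at a 50% duty cycle, and make methacholine fresh from desiccated powder, keeping aliquots cold until needed.
- Start each mouse at the same interval after anesthesia. If your protocol permits, add pancuronium at about 0.8 mg/kg IP once surgical anesthesia is confirmed and ventilation has begun. Monitor heart rate and schedule anesthetic top-ups, since paralysis hides the toe pinch, and hold body temperature at 37°C.
- Repeat the tube calibration for every mouse, tie the cannula firmly and check for leaks. Use 150 breaths/min, 10 ml/kg and a PEEP of 3 cmH2O, with two deep inflations before baseline and the same routine between doses.
- Take about twelve readings over three minutes per dose, and set exclusion rules beforehand, such as a coefficient of determination below 0.9. Analyze the whole curve, including elastance, Rn, G and H, since much of the response can be peripheral.
- Run six mice a day, alternating groups and staggering the final challenges so that each is measured at 24 hours. Dosing everyone together gives you a seven-hour spread.

Rehearse on two or three spare mice next week, and replace the nebulizer if its output wanders. If the top doses still fail, choose the highest reliably measured dose, probably around 12.5 mg/ml, as your primary comparison before the cohort arrives.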